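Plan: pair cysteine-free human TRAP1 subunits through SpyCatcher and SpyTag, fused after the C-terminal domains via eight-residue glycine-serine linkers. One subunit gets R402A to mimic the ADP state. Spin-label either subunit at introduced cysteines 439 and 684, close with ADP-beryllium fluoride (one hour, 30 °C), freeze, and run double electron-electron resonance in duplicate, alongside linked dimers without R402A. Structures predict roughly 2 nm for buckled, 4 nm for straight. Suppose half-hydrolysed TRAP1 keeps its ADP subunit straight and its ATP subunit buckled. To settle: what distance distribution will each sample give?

Double electron-electron resonance reports dipolar coupling between nearby spins. With both labels on one subunit of a cysteine-free, covalently paired dimer, it measures that subunit's 439–684 distance and gives the mixture of shapes trapped on freezing. Spins on other dimers contribute mainly a smooth background, while singly labelled subunits reduce modulation depth without adding a peak. The 2 nm population lies near the method's lower limit and may be somewhat undercounted, but it is readily separated from 4 nm.

The fusion could conceivably strain the dimer or favour one subunit's buckling. However, it follows domains that already dimerise, and each flexible linker can span up to roughly 2.5 to 3 nm. To confuse the assignment, it would have to shift distances by about a nanometre or strongly bias the populations, which is unlikely and would show in the linked dimers without R402A. Likewise, R402A removes a contact with the γ-phosphate, far from the label pair. Gross distortion would produce displaced or broadened peaks, whereas the intended effect redistributes intensity between the control's existing peaks.

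Incomplete closure could add a broad component, but ADP-beryllium fluoride strongly stabilises the closed state, and an hour at 30 °C is reasonable. Leftover open dimers would not readily produce opposite shifts in the two subunits. If nucleotide state had no influence on buckling, both mutant samples would simply retain the control's two peaks.

Under the stated supposition, dimers without R402A should give a bimodal distribution near 2 and 4 nm, with roughly equal weights whichever subunit is labelled, because either can buckle. Mutant dimers labelled on the R402A subunit should give mainly the straight peak near 4 nm. Those labelled on the unmutated, ATP-like partner should give mainly the buckled peak near 2 nm. A minor peak at the other distance may remain in each.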